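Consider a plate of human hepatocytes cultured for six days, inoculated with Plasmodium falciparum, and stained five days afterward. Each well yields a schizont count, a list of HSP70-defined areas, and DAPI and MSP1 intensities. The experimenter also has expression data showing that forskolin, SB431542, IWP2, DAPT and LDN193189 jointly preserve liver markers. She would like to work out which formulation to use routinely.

A hasty choice of all five would mistake preserved markers for parasite support, and would probably yield fewer, smaller schizonts than B27 medium alone.

Counts arise from invasion and survival, whereas areas arise from growth. Liver markers measure none of these, so define Y as the parasite readout she needs.

Let Y(0) be its value in serum-free Williams' E plus B27. An additive's effect, Y(i) − Y(0), is isolated only when it is added alone. Expect gains in size from 0.5 µM IWP2, in counts from 10 µM SB431542, and in both from 5 µM DAPT.

These compounds act on connected pathways, so:

Y(mix) = Y(0) + sum of single effects + interaction.

Single-compound wells contain no information about the last term. In the full cocktail it is evidently negative enough to erase three benefits, for reasons still unknown. For smaller blends it is unmeasured.

It follows that she must measure Y(mix) directly, and keep a mixture only when Y(mix) exceeds both Y(0) and its best Y(i). Donor and sporozoite batch also shift Y, so she should match them within each of at least three independent experiments.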